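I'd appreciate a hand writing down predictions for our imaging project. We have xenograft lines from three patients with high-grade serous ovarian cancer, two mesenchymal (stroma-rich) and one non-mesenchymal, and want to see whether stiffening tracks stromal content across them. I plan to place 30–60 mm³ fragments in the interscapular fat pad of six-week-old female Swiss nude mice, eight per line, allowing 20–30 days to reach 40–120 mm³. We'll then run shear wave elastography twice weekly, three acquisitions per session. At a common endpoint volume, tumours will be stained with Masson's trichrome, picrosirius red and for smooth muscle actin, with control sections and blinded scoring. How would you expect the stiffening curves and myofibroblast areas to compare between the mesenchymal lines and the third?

I would expect both mesenchymal lines to stiffen more steeply with volume and to finish with larger myofibroblast and collagen areas. The third should stay softer, with a flatter curve and sparse actin staining outside vessel walls.

Mouse stroma does replace the patient's stroma in xenografts, but the tumour cells largely direct its recruitment, so stroma-rich lines tend to rebuild a stroma-rich tumour. Myofibroblasts then deposit and contract collagen, raising stiffness, and nude mice retain this response.

Plot stiffness against volume so that growth rates don't blur the comparison. At your common endpoint, stiffness should correlate positively with both collagen and myofibroblast area across the three lines.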